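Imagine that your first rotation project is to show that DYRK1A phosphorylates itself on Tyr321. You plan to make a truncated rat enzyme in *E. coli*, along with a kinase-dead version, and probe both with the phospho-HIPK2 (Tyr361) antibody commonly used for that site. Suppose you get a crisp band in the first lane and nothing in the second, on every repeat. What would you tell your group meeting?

Tell them you have detected tyrosine autophosphorylation. Why stop there? Because if you swap Tyr321 for phenylalanine, which cannot accept phosphate, this antibody still recognizes the bacterial protein. Your empty lane could never warn you of that, however often you repeated it, since killing the kinase erases autophosphorylation everywhere at once.

So before you name a residue, run the Y321F mutant beside the other two, equally loaded and from the same expression system. When it shows above the dead enzyme's background, keep the residue number off your slide.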